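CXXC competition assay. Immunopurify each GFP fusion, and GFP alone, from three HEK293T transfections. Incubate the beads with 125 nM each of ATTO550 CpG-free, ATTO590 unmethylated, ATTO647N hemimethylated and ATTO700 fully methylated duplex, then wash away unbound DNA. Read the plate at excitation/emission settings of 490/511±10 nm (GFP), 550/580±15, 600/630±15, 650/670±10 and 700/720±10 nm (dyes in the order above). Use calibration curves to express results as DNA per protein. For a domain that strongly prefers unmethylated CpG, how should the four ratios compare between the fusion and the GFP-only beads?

If I ended up with the wrong preference despite clean GFP-only beads and linear calibration curves, where would the error have entered? Those beads hold almost no DNA, and a dye's own curve says nothing about its neighbours. So I would first suspect a strongly bound dye spilling into another channel.

The important donor of stray signal is ATTO590, since it should dominate on the fusion beads. It absorbs appreciably at 550 nm, but emits little in the 565–595 nm window. It does emit at 670 nm, but barely absorbs at 650 nm. Each leak needs both excitation and detection, so I would roughly expect a few percent at most. GFP is hardly excited at 550 nm or beyond, and the two far-red dyes are similarly separated by their narrow windows. A 3% leak would turn a true tenfold preference into about eightfold. Erasing that preference would take leakage comparable to the main signal, which is implausible with these settings.

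Could the labels themselves bias binding? ATTO647N is fairly hydrophobic, but sticking to beads or GFP would appear in the control. Only an interaction specific to the fusion would escape notice, and it would have to rival CpG recognition. That seems unlikely for one dye on a highly charged duplex, although a dye swap would be worthwhile before interpreting small differences among the weak substrates.

I therefore expect the ATTO590 unmethylated DNA per protein ratio to be clearly the highest on the fusion beads, and well above its GFP-only counterpart. The CpG-free, hemimethylated and fully methylated ratios should be much lower, either near background or modestly above it through nonspecific DNA binding, with hemimethylated possibly a little above fully methylated. GFP-only beads should give four low ratios with no meaningful preference. The assay should show this pattern as designed.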